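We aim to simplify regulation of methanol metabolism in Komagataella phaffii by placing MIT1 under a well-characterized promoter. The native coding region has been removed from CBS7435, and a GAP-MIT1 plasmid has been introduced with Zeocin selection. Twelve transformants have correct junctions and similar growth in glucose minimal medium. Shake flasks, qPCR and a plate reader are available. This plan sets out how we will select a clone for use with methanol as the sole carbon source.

Copy number will be the primary variable. Native MIT1 is strongly induced by methanol, whereas supply from GAP can decline, so clones that look equivalent on glucose need not be interchangeable. We expect a single cassette to give low AOX1 and DAS expression, slow growth and late formaldehyde clearance.

1. We will determine copy number by genomic qPCR and group clones carrying one, two or three cassettes, constructing any missing group. The reference will be the deletion complemented with native-promoter MIT1.

2. MIT1, AOX1, DAS and FLD1 RNA will be measured immediately before methanol transfer and every hour for four hours. Each value will be normalized to ACT1 and expressed against the glucose-grown reference. Adequacy will be judged against the reference's induced levels across the whole course, because a constitutive clone can be ahead at one hour and behind afterward.

3. Responsiveness will be assessed from transcripts after 2.5 hours in 0, 0.01, 0.1 and 1% methanol. Reference AOX1 and DAS should be highest near 0.1%.

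4. Methanol growth will be recorded over several days in replicate flasks. A pilot will fix later sampling times separately for each group.

5. Supernatants from those flasks will be mixed 1:1 with Nash reagent, held at 30°C for 30 minutes and read at 410 nm. Samples will be diluted as needed to fit 0.04–0.2 mM formaldehyde standards. We will interpret a transient peak as normal, persistence as likely imbalance, and absence without growth as little methanol oxidation.

6. We will select the lowest dosage matching the reference in both growth and clearance, checking higher dosages for adverse effects.

Two copies may satisfy that rule while still responding abnormally to methanol concentration. Applications requiring that response will retain the native promoter. These expectations rest on few strains in batch culture, so our measurements will decide. We will not attribute slow growth to formaldehyde toxicity, which remains unproven.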